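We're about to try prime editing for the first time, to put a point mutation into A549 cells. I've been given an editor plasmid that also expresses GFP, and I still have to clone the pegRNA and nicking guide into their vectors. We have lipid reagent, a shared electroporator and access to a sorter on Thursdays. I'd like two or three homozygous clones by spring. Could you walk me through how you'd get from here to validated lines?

I'd screen guides in bulk, sort cells expressing all the plasmids, and clone only from a well-edited pool. Allow about three months.

First, sequence the locus in your A549s and check its copy number, since the line is hypotriploid. Design four to six pegRNAs with PRIDICT or PrimeDesign, starting near a 13 nt primer binding site and a 10 to 20 nt template. Use epegRNAs, destroy the PAM silently if possible, and choose a PE3b nick, or otherwise one 40 to 90 bp away. Clone the guides into mCherry and BFP vectors, or both into one mCherry vector, because cells expressing the editor's GFP often won't express both other plasmids.

Transfect on Monday or Tuesday for Thursday's sort, using roughly 3 µg editor, 1 µg pegRNA and 0.4 µg nicking guide per million cells. Pilot both lipid and the electroporator's A549 program, since lipid may give better co-expression, and choose by the yield of live cells with every color. Gate on those, using single-color controls for compensation and transfections lacking one plasmid each for thresholds. Include a proven control, such as a published HEK3 pegRNA, and sequence the sorted pools three to five days later.

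From the best pool, sort single cells into three or four 96-well plates with half conditioned medium, freeze the remainder, and genotype after two to three weeks. If editing is below about 20%, homozygotes will be scarce, so add MLH1dn to suppress mismatch repair, ideally on the editor plasmid, or re-edit a partly edited clone.

Confirm candidates by amplicon deep sequencing, plus long-range PCR and a copy number assay, because a deleted allele can mimic homozygosity. Check likely off-targets, plasmid integration and mycoplasma, then bank them with two unedited sibling clones as controls.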